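This method is for building an elicitor-inducible cassette from a plant 5ʹ leader that switches translation between two closely spaced start codons. The obvious design begins the payload at the second start and simply puts the first out of frame. With the Arabidopsis PI4KIII β1 leader, this leaves visible resting expression in agroinfiltrated Nicotiana benthamiana. Adding only a Kozak context at the first start still leaks, and adding only a 21-nucleotide spacer leaves a faint signal. With a cell-death payload, such partial designs carry fitness costs, including leaf lesions, in stable Arabidopsis.

The leak probably comes from ribosomes scanning past the first start. A stronger context and wider spacing probably reduce this bypass, although the spacer might instead weaken the second start.

Build the cassette as follows.

1. Keep the whole 576-nucleotide leader. Switching requires sequence upstream of its last 86 nucleotides, but not the native downstream coding sequence.
2. Put a strong Kozak context immediately before the first start. One option is an adenine-rich context with a purine at −3.
3. Between the starts, add five histidine codons (15 nucleotides) and one thymine to shift the frame. With the three native bases, this makes 19 nucleotides.
4. Begin the payload at the second start. Check that the junction has no extra start codon and no stop in the first start's frame before the payload.

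This cassette gives no visible resting GFP in N. benthamiana and a clear signal after treatment with 1 μM flg22. In stable Arabidopsis, it responds to flg22 and chitin, and carries the cell-death protein HIR1 without lesions or loss of growth or seed weight.

Some resting HIR1 remains detectable in agroinfiltrated N. benthamiana. Agrobacterium may be activating defense, or the host species may be responsible. Either way, judge tightness in stable lines of the intended host. Compare mock and elicited tissue by immunoblot or luciferase assay, and confirm that protein rises while mRNA does not.

For another leader with closely spaced starts, keep it whole and build the combined junction as a cheap precaution. Before investing in stable lines with a new leader or host, compare it with frameshift-only, Kozak-only and 15-nucleotide-spacer-only versions, all sharing one frameshift, in a replicated dual-luciferase assay with and without elicitor. A simpler design is right if it is already quiet at rest and induces well. By default, use the whole leader with the Kozak context, spacer and frameshift together.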